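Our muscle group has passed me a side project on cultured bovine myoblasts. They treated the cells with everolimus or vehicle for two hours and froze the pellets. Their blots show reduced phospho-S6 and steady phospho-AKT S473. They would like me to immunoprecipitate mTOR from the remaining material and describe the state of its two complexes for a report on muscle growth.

It would be easy to write that mTORC2 is untouched and probe only for Raptor. However, the AKT blot shows a balance of phosphorylation, dephosphorylation and feedback, and my beads will show what remains attached after extraction. Everolimus can diminish recovered Rictor within this window without shifting phospho-AKT. I should be ready for both partners to decline.

That expectation rests mostly on mouse fibroblasts in digitonin, so I have to test it in cattle cells. I will ask for at least four independent pairs of pellets, note how they were fed, and extract them identically. From each lysate I will repeat the phosphoprotein blots and measure mTOR, Raptor and Rictor in the precipitate. Each partner gets divided by its own lane's mTOR, and each treated ratio by its paired vehicle ratio. Using Rictor as the denominator could conceal a shared decline.

Should Rictor drop, I will verify it by pulling down Rictor and probing for mTOR. My report will treat recovery and signaling separately, leaving open whether the complexes parted in the myoblasts or in the tube.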